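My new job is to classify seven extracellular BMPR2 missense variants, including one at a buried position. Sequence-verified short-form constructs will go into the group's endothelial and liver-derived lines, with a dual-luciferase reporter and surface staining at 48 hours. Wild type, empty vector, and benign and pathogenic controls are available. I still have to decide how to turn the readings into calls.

Stray cloning mutations would be the common worry, but the constructs are sequenced. I pause longer over letting cultured stocks define normal, since their own traits can be mistaken for a variant's. In flies, a parental stock that hatches badly can hide a mutation's effect on embryos when it is the only comparison.

For BMPR2, the corresponding danger is a production line such as HEK293 EBNA making a defective variant look healthy, possibly through unusually effective folding. That error requires the verdict to rest on such a host. Mine will rest on two unrelated non-production lines, one relevant to the disease.

Ordinary scoring will do, then. I'll correct for transfection, subtract empty vector, and express each variant relative to wild type within its host, with thresholds from the controls. Two passes will mean normal, two failures damaging, and a split host-dependent.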